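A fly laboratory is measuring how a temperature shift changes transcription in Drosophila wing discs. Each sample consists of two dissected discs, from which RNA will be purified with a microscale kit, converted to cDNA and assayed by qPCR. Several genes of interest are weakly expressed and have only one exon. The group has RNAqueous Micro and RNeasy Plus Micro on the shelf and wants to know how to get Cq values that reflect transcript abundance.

Each well counts cDNA copies, C, plus surviving genomic copies, G. Expression is therefore overstated by a factor of 1 + G/C, which hurts scarce transcripts most. Omitting reverse transcription leaves G alone.

However, an ordinary gene often reads blank when a well holds less than one genome. A repeat with m amplifiable copies supplies m times more template, so a thousand copies gain about ten cycles and expose that hidden residue.

Test 2 ng of RNA against both targets without reverse transcription, including no-template controls. Since each cycle roughly doubles the product, extractions with and without DNA removal give, within each assay:

Fraction remaining ≈ 2^(Cq untreated − Cq treated).

Including an enzyme does not guarantee a small fraction. RNAqueous Micro's DNase can leave DNA that partly survives redigestion, whereas RNeasy Plus Micro's gDNA Eliminator column alone typically leaves only traces. Start with RNeasy, but verify it on discs, because this preference rests on limited zebrafish evidence. Accept a weak repeat-only signal. If the ordinary gene appears, add a heat-labile double-strand-specific DNase and repeat the test.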